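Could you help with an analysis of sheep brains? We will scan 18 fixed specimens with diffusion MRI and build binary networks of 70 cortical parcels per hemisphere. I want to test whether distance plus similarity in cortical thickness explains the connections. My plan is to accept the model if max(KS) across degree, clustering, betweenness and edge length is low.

In human cortex, low-scoring models can misplace hubs and miss most long within-hemisphere edges. The score ignores location in any species, so assume it shows only matching distributions in sheep too.

Correlate model and observed degrees parcel by parcel. Within short, middle and long bins scaled to your brains, calculate the fractions of real edges recovered and model edges that are false. Refit with smoothed random maps replacing thickness, and compare your specimens pairwise. Credit thickness only if its placement beats the random maps and approaches the agreement between sheep.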